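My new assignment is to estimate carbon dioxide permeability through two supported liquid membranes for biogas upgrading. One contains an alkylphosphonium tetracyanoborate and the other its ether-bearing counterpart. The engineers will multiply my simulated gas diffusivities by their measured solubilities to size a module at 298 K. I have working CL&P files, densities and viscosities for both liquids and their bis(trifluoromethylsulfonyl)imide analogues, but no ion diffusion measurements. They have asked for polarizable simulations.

Most people would keep the CHELPG charges, attach Drudes and feel reassured when the two cations ranked correctly. I can't rely on that. In CL&Pol, those charges can drive tetracyanoborate into aggregates and reduce ion diffusion to roughly a quarter to a seventh of what it should be, with the cation trend intact. The nonpolarizable files may give no warning. Gas diffusion needn't shift by the same factor, but I would be sizing a membrane from the wrong liquid.

My main change will be to use atomic dipole moment corrected Hirshfeld (ADCH) charges. They partition electron density directly, bypassing the fit to buried atoms that is the suspected, though unproven, culprit.

1. I'll export a wavefunction for the optimized anion and take the corrected charges from Multiwfn's ADCH analysis.
2. I'll give all carbons their mean charge, do likewise for nitrogens, and hold the net charge at a full −1.
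3. I'll update the topology and only then attach Drudes, preserving each atom's total.
4. Among the ions, I'll reduce Lennard-Jones well depths for cation–anion pairs alone, verifying the output coefficients. Reducing all of them would lower density and inflate diffusion about ten- to twentyfold.
5. I'll simulate the neat liquids, check their densities, and see whether polarization has increased close contacts in the anion–anion radial distribution function.
6. Lacking diffusion data, I'll also simulate the bis(trifluoromethylsulfonyl)imide analogues with their existing charges. If a liquid with lower measured viscosity diffuses several times more slowly, something is wrong.
7. For clustering and slowness, I'll test the anion charges in isolation. For low density and excessive speed, I'll audit the scaling first.
8. Then I'll add carbon dioxide, extract its diffusivity D, and calculate permeability as P = DS, using the measured solubility coefficient S.

The basis for this choice is slim and limited to neat phosphonium salts at this temperature, so I'll request a permeation measurement before anyone orders hardware.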